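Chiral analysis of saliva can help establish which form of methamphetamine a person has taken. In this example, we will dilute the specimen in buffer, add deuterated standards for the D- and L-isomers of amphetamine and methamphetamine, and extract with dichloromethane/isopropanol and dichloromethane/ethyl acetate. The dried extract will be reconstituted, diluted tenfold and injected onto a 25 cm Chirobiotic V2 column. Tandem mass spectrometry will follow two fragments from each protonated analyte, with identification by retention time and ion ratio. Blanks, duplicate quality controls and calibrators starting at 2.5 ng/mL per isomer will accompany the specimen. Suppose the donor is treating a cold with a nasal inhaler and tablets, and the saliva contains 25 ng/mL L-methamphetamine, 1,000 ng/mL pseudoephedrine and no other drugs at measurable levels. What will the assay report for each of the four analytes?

Pseudoephedrine will be extracted along with the methamphetamine and is present in fortyfold excess, so the question is whether it can imitate an analyte or distort its response. To produce a false result at 2.5 ng/mL, it would need a cross-response of about 0.25%, at the right retention time and with the right ion ratio.

Protonated pseudoephedrine is at m/z 166, well away from methamphetamine at 150 and amphetamine at 136. It readily loses water in the source, but that gives 148, which the quadrupole rejects. The heavy-isotope form of that ion at 150 is roughly 0.5% as abundant. If a fifth of the pseudoephedrine dehydrated, this would amount to roughly 1 ng/mL, before allowing for its different fragmentation. Minor fragments could similarly contribute traces at 136, but either signal would also have to pass both identification criteria, which is unlikely. The known conversion of pseudoephedrine to methamphetamine is associated with derivatisation and hot gas chromatography inlets, neither of which you use.

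Saturation and suppression also look small. Assuming reconstitution to about the original saliva volume, tenfold dilution leaves at most roughly 100 ng/mL pseudoephedrine, or 1 ng in a 10 µL injection. That is far below the capacity of an analytical column of this size. Any suppression from overlapping peaks would affect the matching deuterated standard almost equally. L-methamphetamine is at ten times your lowest calibrator, so it could lose much of its signal and remain measurable.

You should get about 25 ng/mL L-methamphetamine, with D-methamphetamine, D-amphetamine and L-amphetamine each reported as not detected or below 2.5 ng/mL. Although L-amphetamine is a metabolite, you have specified that none is measurable in this specimen. The pseudoephedrine will go unreported, and the result will be consistent with use of a levomethamphetamine inhaler.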